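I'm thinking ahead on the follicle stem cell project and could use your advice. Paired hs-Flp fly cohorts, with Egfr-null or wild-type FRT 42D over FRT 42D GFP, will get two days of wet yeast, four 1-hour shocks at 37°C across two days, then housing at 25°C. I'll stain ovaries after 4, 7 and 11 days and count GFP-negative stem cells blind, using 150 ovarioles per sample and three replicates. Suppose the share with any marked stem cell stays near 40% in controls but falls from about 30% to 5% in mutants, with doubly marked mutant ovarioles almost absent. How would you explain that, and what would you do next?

Your mutant counts would fall from about 45 to 8 ovarioles per 150 in a week, while controls stay near 60. That implies a loss rate of roughly 0.25 per day, or a half-life under three days, compared with normal stem cell turnover over a couple of weeks or more. Neutral replacement also produces winners as well as losers, so some singly marked ovarioles should become doubly marked.

Could the mutant stock simply make fewer clones? That could explain 30% against 40% at day 4, but induction sets only the starting level and cannot produce a later sixfold fall within one cohort. Assuming two stem cells marked independently, you would initially expect roughly four doubly marked ovarioles per mutant sample and eight per control sample. Their early scarcity therefore says little, but their failure to accumulate as singles disappear argues against neutral replacement.

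I would also consider whether transient daughters near the niche inflate the day 4 count. They would have to account for about five sixths of your mutant calls, although most have moved on by then and the controls show no matching fall. That is unlikely too.

I would read this as a cell-autonomous need for EGFR in follicle stem cell maintenance: mutant cells are lost, are replaced by GFP-positive cells, and rarely replace a neighbour themselves. The counts cannot tell you whether they die, differentiate or lose their hold on the niche. Next, I would examine days 4 to 7, while mutants remain plentiful, staining for diphosphorylated ERK to confirm lost signalling, cleaved Dcp-1 for death, and Discs large and E-cadherin for polarity and adhesion. Score mutant patches downstream of GFP-positive niches as well. Surviving patches with little death would favour displacement or differentiation, while disturbed junctions in mutants still in the niche would suggest why they leave.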